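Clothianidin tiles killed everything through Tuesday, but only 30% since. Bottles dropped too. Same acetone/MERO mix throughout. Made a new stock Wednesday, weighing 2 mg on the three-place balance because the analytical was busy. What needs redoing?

Redo Wednesday's stock and everything made from it. Tiles and bottles dropping together points to the solution they share, and the timing fits. On a balance reading to 0.001 g, 2 mg is only two counts, so rounding, drift and poor response to tiny additions could easily leave you with half the intended amount or less.

Weigh at least 10 to 20 mg on the analytical balance, calculate the volume from the actual mass, correct for purity and dilute to working strength. Check that it has completely dissolved before diluting, and keep the final MERO concentration as before. If the analytical is busy again, wait, or weigh at least 100 mg on the three-place and scale up the volume. Look over Wednesday's arithmetic too, since a dilution slip or undissolved material would give the same result.

Before coating a full set, compare bottles made from the new stock, Wednesday's stock and any remaining older stock, with an acetone/MERO control. Use one mosquito batch, ideally four bottles of 20 to 25 per treatment, and your usual holding time. If the new stock restores full kill and Wednesday's stays low, you have your answer. If both stay low, make fresh acetone/MERO, since clothianidin activity depends heavily on the MERO. If that fails too, try another mosquito cohort, checking age and holding temperature, and then fresh powder.

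Once confirmed, repeat every assay that used Wednesday's stock, on new tiles and thoroughly washed, recoated bottles. Keep those results on record as excluded, because you can't correct them without knowing the concentration. Results through Tuesday stand. Store the good stock cold in tightly capped amber aliquots, with the liquid level marked to reveal evaporation, so a busy balance won't hold you up again.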